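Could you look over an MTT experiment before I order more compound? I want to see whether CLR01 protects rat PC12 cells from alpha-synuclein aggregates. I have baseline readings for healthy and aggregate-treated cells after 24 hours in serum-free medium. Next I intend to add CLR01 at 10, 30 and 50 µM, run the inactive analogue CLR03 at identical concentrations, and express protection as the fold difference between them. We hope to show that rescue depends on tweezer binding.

Find out how much CLR03 your PC12 cells tolerate before using it as a reference. In serum-free human fibroblasts, it can depress 24-hour MTT readings above 16.7 µM, while CLR01 spares them up to 50 µM. Similar damage in your experiment would exaggerate rescue. A control that lowered the signal by a fifth would produce 1.25-fold "protection" even if CLR01 did nothing.

The fibroblast limit has only slight support and may not transfer to rat cells. Expose aggregate-free cultures to each compound at 5, 10, 15, 20, 30 and 50 µM, with your usual seeding, medium and timing. Count nuclei as well as reading MTT, and require 90% of vehicle on both.

Then run the rescue experiment with equal doses wherever both compounds qualify, adding lower pairs if necessary. Beyond that range, compare CLR01 plus aggregates with vehicle plus aggregates, keeping compound-only viability wells alongside. Rescue seen only there cannot yet be attributed to tweezer binding. Should CLR03 pass at every concentration, your original layout can stand.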